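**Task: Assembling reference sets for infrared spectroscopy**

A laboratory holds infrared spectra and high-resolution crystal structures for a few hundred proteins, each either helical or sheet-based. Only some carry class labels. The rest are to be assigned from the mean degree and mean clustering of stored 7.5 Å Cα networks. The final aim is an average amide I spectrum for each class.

**Cause of errors:** These networks come from linking residues within a chosen distance. At 7.5 Å, both architectures produce triangles, so assignments blur and your reference spectra become mixtures.

**Fix:** Regenerate the networks across 5.0–8.5 Å, retaining backbone links and stepping finely through 5–6 Å. Select the distance by logistic regression on both averages in labelled training proteins. Expect a slim working range around 5.5 Å that disappears by 5.0 Å.

**Check:** Confirm each class's accuracy on withheld families before assigning unknowns and averaging their spectra.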